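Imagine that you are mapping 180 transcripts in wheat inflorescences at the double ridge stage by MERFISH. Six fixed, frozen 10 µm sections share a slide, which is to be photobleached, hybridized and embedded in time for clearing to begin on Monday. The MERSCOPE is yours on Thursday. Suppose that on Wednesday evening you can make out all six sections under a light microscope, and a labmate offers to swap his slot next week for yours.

Question 1. Does what you see justify taking the later slot?

No. Young wheat inflorescence sections prepared this way stay visible after days of clearing, but still give few false detections and broadly the expected expression patterns. Demanding transparency, as one would for animal tissue, would sideline a usable slide.

Question 2. What should happen between Monday and Thursday?

Digest from Monday to Tuesday at 47 °C in clearing buffer with proteinase K. Change to enzyme-free clearing buffer at 37 °C until Thursday, which falls within the workable range of one to four days. On Thursday, inspect autofluorescence in the DAPI channel, and add 3 hours of photobleaching only if it remains high. Stain with DAPI and PolyT, and check that the nuclei have taken up the stain.

Question 3. If one section looks best in those inspections, should you image only that one?

No. The inspections have no set pass mark and do not measure RNA integrity, and transcript capture varies from one replicate to the next. Image all six on Thursday and pick from the resulting data.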